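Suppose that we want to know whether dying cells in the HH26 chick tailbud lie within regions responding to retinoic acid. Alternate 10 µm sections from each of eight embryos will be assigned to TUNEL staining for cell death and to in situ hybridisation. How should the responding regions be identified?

Stage mismatch between the maps is no concern, since both come from the same embryos. The subtler issue is that "responding" must be defined through an intermediary, and cells unable to produce it disappear from the tally. Foamy virus infections are undercounted in this way when the reporter needs a viral activator that many infected cells lack.

Here the intermediary is a target transcript. A locally insensitive one would place dying cells outside the signalling domain and could conceal a real association.

In the late chick tailbud, the conventional RARβ is just such a target, staining weakly amid active signalling. Define the regions with Crabp2, which may owe its advantage to having DR1/DR2 response elements in place of DR5. Establish its dependence on signalling locally, since trunk staining cannot do so. Treat HH19-22 tailbud explants with 5 µM RAR and RXR antagonists for 24 hours, develop them beside vehicle controls, and confirm that staining falls before overlaying the maps.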